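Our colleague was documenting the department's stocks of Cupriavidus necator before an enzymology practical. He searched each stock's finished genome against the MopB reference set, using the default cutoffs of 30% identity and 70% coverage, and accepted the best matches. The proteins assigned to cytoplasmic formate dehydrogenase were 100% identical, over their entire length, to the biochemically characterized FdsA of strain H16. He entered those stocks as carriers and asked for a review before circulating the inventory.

The entries are sound, and he can circulate the inventory.

A search with these settings can overcount cytoplasmic formate dehydrogenase. The complex I subunit NuoG shares its fold and iron-sulfur domains, and the absence of a metal ligand has little effect on the score. Among divergent sequences, NuoG can therefore receive the enzyme's name even when NuoG references are available. In such a survey, one translates the full genes with selenocysteine preserved, aligns every hit, requires cysteine or selenocysteine in the metal-ligand column, and checks trees and gene neighbors before recounting. A merely high score would not excuse a hit from that work.

Here, however, each counted protein is identical from end to end to an enzyme already shown to work. No residue differs, so the ligand is necessarily present. The permissive cutoffs admitted nothing doubtful into this category. Although the organism also has complex I, its NuoG cannot be an exact copy of FdsA. Another alignment or a tree would add no information.

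He should finish in the ordinary way.

1. List each stock with its matching locus and the reference accession, so that the assignment can be traced.
2. Record the observed identity and coverage alongside the search settings, because the exact match is what supports the call.
3. Count each carrier stock once. If a proportion is wanted, divide that count by the number of stocks sequenced.
4. Describe the carriers as encoding an FdsA identical to the characterized protein.

The inventory establishes that the gene is present. How much activity the students obtain will also depend on expression, the partner subunits and cofactor supply, so the usual rehearsal of the assay before class is still sensible.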